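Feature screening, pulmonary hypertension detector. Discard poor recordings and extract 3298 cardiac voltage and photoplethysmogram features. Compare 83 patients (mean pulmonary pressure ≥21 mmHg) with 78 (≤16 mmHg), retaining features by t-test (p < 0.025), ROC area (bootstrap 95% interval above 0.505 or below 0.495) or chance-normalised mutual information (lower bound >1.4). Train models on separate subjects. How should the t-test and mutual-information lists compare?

Expect substantially different lists, probably with only a small shared core. Features that separate the groups strongly should appear on both, but many will pass just one test.

The choice of test would matter little if most useful features had large, simple shifts in mean. This screen, however, admits weak effects. With 83 and 78 subjects, p < 0.025 requires a difference of only about 0.36 standard deviations, equivalent to an ROC area near 0.60. Such a shift carries roughly 0.02 bits of information about group membership, comparable to the noise in a mutual-information estimate from 161 people. Many t-test hits will therefore fail to get their lower bound above 1.4 times chance. Conversely, mutual information can detect differences in spread or distribution shape when the means are nearly equal, which the t-test misses.

Chance separates the lists further. If none of the 3298 features were informative, about 82 would still pass the t-test on average, often in correlated clusters. Mutual information responds to different sampling accidents and will collect largely different false positives. The exact overlap and relative list lengths depend on the estimator and the true signal.

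Using either test alone would thus discard many candidates that the other keeps. Pool both lists with the ROC selections, treat the members as unconfirmed, and let regularised modelling in the separate subjects determine which are useful, with final performance measured on held-out patients.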